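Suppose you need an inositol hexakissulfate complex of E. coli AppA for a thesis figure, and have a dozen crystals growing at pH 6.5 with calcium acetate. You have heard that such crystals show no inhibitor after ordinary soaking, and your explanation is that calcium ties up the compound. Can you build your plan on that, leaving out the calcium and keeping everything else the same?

1. Move the soak to pH 3.0. Inhibition is about a hundred times stronger in glycine at that pH than in acetate at pH 5.5, making weak binding the likely cause of empty sites. Calcium could contribute, but the successful recipe changes pH, buffer, salt and possibly ligand supply together, so it does not establish your explanation.

2. Freshly mix 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, taken from 30 mM stock warmed to 42 °C. The concentrated buffer holds the pH against carryover. These amounts work, though others might too.

3. Allow 10–25 minutes at 16 °C for ligand to enter.

4. Cryoprotect in that mixture with PEG at 22% and glycerol at 30%, so binding conditions persist until freezing.

5. Screen diffraction, since transfers can damage crystals. Try briefer soaking or gradual acidification if needed.

6. Require omit density for the whole ligand, oriented by its axial sulfate, because one tetrahedral peak suggests a free ion.

Leave out the calcium, but do so as part of the complete acidic soak.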